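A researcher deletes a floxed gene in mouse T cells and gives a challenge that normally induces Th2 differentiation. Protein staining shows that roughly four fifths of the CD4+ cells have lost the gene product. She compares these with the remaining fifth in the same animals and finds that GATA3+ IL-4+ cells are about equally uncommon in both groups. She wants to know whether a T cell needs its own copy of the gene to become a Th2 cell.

**1. What would a quick verdict of "no intrinsic requirement" get wrong?**

It assumes that the undeleted cells, or Cre escapers, had the signal to differentiate. Responding T cells supply IL-4 to one another, so when most cannot make it, the escapers may fail too. Compare them with cells from separate, equally challenged control mice. If escapers respond normally, they are useful controls. If they are impaired, or those mice are missing, the match is inconclusive.

**2. Which experiment decides the matter?**

Make mixed bone marrow chimeras with enough competent cells to restore the response. Reconstitute irradiated CD45.1 hosts with equal amounts of CD45.1/CD45.2 control and CD45.2 mutant marrow, and prepare control-only chimeras too. The expected gene-sufficient fraction is 1 − md, where m is the mutant share and d is deletion efficiency. Here, mixing raises it from 20% to 60%.

Wait at least eight weeks before challenge. Gate live single CD4+ T cells, then each donor, excluding host cells. Stain for the targeted protein so that escapers do not dilute the mutant phenotype. Measure GATA3+ IL-4+ frequency per donor. Add the GATA3-high to GATA3-low ratio and IL-4 within each gate to separate differentiation from cytokine output. Confirm that control donor cells respond robustly against the control-only chimeras, then compare donors within each mouse using a paired test.

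**3. How should she read the outcome?**

Mutant cells that fail beside responding controls have an intrinsic defect. If both respond normally, the original defect was probably environmental. If both respond poorly, the question remains open, and she should lower the mutant share. Normal polarization in culture cannot settle it, because added IL-4 may bypass the requirement.

Evidence for this escaper effect is limited, and IL-4 shortage is its likely but untested explanation. She should also genotype sorted escapers, which may have lost one allele or retained protein after deletion.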